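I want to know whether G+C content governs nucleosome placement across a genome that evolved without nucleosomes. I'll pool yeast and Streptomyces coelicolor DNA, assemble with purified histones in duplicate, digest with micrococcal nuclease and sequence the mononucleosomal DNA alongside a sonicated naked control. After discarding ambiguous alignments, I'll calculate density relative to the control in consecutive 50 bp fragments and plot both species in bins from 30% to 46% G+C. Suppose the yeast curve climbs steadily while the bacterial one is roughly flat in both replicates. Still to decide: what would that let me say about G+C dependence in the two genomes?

S. coelicolor is about 72% G+C, so does a 30–46% window sample it at all? Composition in 50 bp fragments scatters by roughly six or seven percentage points, putting even the top bin about four standard deviations below the mean. The window covers most of yeast but only a tiny, atypical fraction of the bacterial genome, and both replicates share those same fragments.

Yeast density does rise with G+C in this assay, but the flat line cannot establish G+C independence in Streptomyces. I'll extend the bins to about 85%, show fragment counts, drop sparse bins and judge the bacterial trend where most of its DNA lies.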